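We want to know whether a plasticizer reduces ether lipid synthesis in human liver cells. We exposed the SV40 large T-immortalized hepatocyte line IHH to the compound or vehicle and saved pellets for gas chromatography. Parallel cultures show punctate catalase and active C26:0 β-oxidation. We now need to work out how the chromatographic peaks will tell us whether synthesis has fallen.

The usual approach compares treated cells with vehicle and calls the vehicle normal. That fails here because untreated IHH cells are already markedly deficient in plasmalogens.

Start from the peaks. Acid methanolysis converts a plasmalogen's vinyl ether chain into a dimethylacetal (DMA), while ester-linked chains become methyl esters. Therefore:

Plasmalogen index = C16:0 DMA / C16:0 methyl ester.

The same applies to C18:0. Making the lipid behind the numerator requires alkyl-DHAP synthase inside peroxisomes. This enzyme carries peroxisomal targeting signal 2 (PTS2), whose receptor, PEX7, is undetectable in IHH. The index thus starts low, leaving an inhibitor little to reduce. Phytanic acid α-oxidation is also deficient, because its hydroxylase needs the same receptor. Catalase enters by the separate PTS1 route and β-oxidation is preserved, so neither check reveals the fault.

The procedure follows from this.

1. Repeat the exposure in control skin fibroblasts and compare treated and vehicle indices.
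2. If liver origin matters, first measure your HepG2 stock against those fibroblasts in the same assay. HepG2 suits PTS2 import and α-oxidation work, but its plasmalogens can be very low.
3. Stain IHH and HepG2 for catalase and the PTS2 protein thiolase. Punctate catalase with diffuse thiolase indicates a selective PTS2 defect. If both are diffuse, suspect a general import defect.
4. Immunoblot thiolase and alkyl-DHAP synthase. Both are cleaved inside peroxisomes, so finding only larger precursors indicates failed import.
5. Compare the IHH index with that of fibroblasts, and assay α- and β-oxidation with labelled substrates in pmol per hour per mg protein.
6. Co-transfect PTS2-GFP with either PEX7 or its co-receptor PEX5L. After three days, expect puncta only with PEX7.
7. Confirm by immunoblotting PEX7 and amplifying every exon, expecting exon 1 to fail.

The evidence comes from one stock, so assume the defect unless these checks clear yours.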